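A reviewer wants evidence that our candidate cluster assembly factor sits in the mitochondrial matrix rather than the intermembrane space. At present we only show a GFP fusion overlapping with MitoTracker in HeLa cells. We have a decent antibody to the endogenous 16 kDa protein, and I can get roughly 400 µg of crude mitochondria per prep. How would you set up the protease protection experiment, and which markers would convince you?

I'd compare intact mitochondria, swollen mitoplasts and detergent-lysed mitochondria, each with and without proteinase K, and blot for the endogenous protein. Six 40 µg samples fit comfortably within one prep. Use fresh mitochondria, because freezing damages the membranes.

Keep the intact pair in 250 mM sucrose with 10 mM HEPES pH 7.4. Swell the second pair in HEPES alone for 20 minutes on ice, and lyse the third with 1% Triton X-100. Digest with 50 µg/mL proteinase K for 20 minutes on ice, then stop with 2 mM PMSF. Precipitate everything with TCA and heat promptly in sample buffer. Use a 15% gel and 0.2 µm membrane for your small protein.

I'd want TOM20 lost from intact mitochondria, TIM23 (using an antibody to its intermembrane space domain) lost after swelling, and a matrix marker such as ACO2 or HSP60 lost only with Triton. Your protein should track the matrix marker. Cytochrome c is less helpful because it can stay membrane bound.

If TIM23 survives swelling, titrate digitonin instead. If your protein survives Triton, its protection is uninterpretable, so increase the protease or try trypsin. HSP60 can itself be stubborn.

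Protection also fits an inner membrane protein facing the matrix, so use the remaining material for extraction with 0.1 M sodium carbonate, where release argues against membrane integration.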